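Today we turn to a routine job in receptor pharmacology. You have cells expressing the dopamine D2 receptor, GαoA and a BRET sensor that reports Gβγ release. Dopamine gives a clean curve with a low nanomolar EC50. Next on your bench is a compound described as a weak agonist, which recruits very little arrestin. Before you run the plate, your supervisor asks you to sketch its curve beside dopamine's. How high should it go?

Most of you would take the published maximum and add a little for amplification. That can leave you 30 percentage points too low, or worse. Draw the plateau at 95-100% of dopamine's.

D2 couples so efficiently to GαoA that there are receptors to spare, and even feeble activation saturates the sensor. A compound that looks inactive in a cAMP assay can reach the top here. Your clue is dopamine itself: if it is tens of times more potent here than in GRK2 recruitment, expect full-height curves. Then test up to about 10 µM, leaving the fitted maximum free.

To rank efficacy, move to something less amplified, such as Gαi1 activation or arrestin recruitment, read at the same time point. To judge bias, fit the operational model to get each ligand's log(τ/KA), where τ is efficacy and KA the functional dissociation constant. Subtract dopamine's value, and ask whether that difference changes significantly between pathways.

Results vary between laboratories, so run aripiprazole, a known weak agonist, alongside. If it matches dopamine, your plateaus cannot rank efficacy.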